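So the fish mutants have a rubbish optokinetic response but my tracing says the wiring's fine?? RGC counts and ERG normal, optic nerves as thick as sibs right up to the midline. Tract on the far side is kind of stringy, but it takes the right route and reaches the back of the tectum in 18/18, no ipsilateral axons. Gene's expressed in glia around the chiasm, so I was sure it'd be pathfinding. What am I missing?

My bet is that many axons never get past the chiasm. A normal nerve followed by a stringy tract suggests a loss at the midline, and your 18/18 only shows that some axons arrive. It could still be a guidance defect.

In order of likelihood, I'd consider these:

1. Axons stall or die back at the crossing. Sparsely label RGCs and image at about 2, 3 and 5 dpf, looking for stopped growth cones or fragments. Check the opposite optic nerve for strays too.
2. Axons cross but defasciculate. The tract would be split into strands, with roughly normal total signal.
3. Axons arrive but connect poorly. Inspect the pretectal arborization fields, especially around AF5 and AF6, because the optokinetic response depends much more on pretectum than tectum.

Start with your existing stacks. Blind to genotype, measure cross-sectional area and background-subtracted summed fluorescence at fixed distances before and after the chiasm, using unsaturated images. Compare the after/before ratio with siblings, which helps cancel variation in filling. A lower signal ratio favors missing axons, whereas preserved signal spread more widely favors defasciculation.

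If that's ambiguous, count axons on both sides by electron microscopy. If numbers and arbors are normal, move to pretectal calcium imaging with moving gratings.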